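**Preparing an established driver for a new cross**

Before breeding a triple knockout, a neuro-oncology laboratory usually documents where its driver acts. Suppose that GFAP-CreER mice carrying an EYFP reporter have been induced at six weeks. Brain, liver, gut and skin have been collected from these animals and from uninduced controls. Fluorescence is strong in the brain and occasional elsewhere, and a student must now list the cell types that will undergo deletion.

The customary panel follows known GFAP expression, so it cannot identify endothelium. Yet at least one GFAP-CreER line recombines in rare skin endothelial cells. These produce no lesions after Pten/Trp53 deletion, but nearly fully penetrant angiosarcoma when Ptpn12 is also removed. Test each line by adding CD31 throughout, prioritizing head, extremity and perianal skin. Find vessels first, examine their lining confocally for reporter, and record the labeled fraction. Excluding 0.1% requires about 3,000 endothelial cells per site, drawn from several mice, with none labeled. Any confirmed labeling warrants skin surveillance, although it does not guarantee tumors.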